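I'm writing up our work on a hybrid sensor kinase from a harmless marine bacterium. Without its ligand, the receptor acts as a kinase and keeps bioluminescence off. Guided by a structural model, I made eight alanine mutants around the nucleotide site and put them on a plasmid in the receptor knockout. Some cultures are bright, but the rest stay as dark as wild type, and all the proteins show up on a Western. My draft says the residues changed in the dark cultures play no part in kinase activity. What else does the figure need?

It needs autophosphorylation rates, above all for the dark mutants. Darkness shows only that enough kinase activity remains to repress the light, and a receptor can lose much of its activity and still do that. Plasmid expression may widen the margin. Your Western establishes abundance, and further cultures would simply be dark again.

1. Because this is a hybrid kinase, change the receiver aspartate to alanine in the reference and every variant, so phosphate cannot move onward. Purify these and a negative control with alanine at the phosphoaccepting histidine.
2. Find the reference protein's linear labeling period with [γ-32P]ATP. Late samples let slow enzymes catch up.
3. Assay equal protein amounts within that period, at least three times, using SDS-PAGE, autoradiography and Coomassie staining.
4. Divide each variant's slope of background-subtracted label per protein by the reference slope.
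5. Pick a cutoff beyond the variation among reference preparations, perhaps one half. Report dark mutants clearly below it as "important, masked in vivo," after checking for aggregation by size-exclusion chromatography.

If purification proves impossible, revise the draft to say "sufficient for reporter control; kinase contribution undetermined."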